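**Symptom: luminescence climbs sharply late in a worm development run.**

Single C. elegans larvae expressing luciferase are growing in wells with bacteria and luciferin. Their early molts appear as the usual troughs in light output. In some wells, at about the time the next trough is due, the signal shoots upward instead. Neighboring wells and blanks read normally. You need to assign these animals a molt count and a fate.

Recover the affected worms from their wells and examine their heads by differential interference contrast microscopy. A rise that replaces a trough can mark a molt in which the pharyngeal cuticle failed to shed. Scoring it as vulval bursting would blame the wrong tissue and overstate immediate death, while counting only troughs would lose a molt.

Keep each worm matched to its trace, and include siblings with normal traces. Plate-grown worms cannot stand in, because the defect may appear only in liquid.

Look for old cuticle attached through the mouth plug, sometimes with the pharynx partly torn out. Then check the vulva for extruded tissue, which indicates bursting. Retained late-stage embryos argue against immediate death.

If shedding failed, report the completed molts plus one attempted molt, numbered by their order in that trace. If the worm burst, its count is a minimum. State the culture conditions either way.

This interpretation rests on endpoint microscopy of lin-28; lin-46 mutants, and the extra light is unexplained, so confirm the anatomy in your own strain.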